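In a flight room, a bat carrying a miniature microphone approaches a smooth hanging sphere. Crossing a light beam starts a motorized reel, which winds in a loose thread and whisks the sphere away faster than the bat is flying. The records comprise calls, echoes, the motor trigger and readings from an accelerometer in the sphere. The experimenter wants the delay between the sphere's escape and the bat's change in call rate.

Begin with the bat's information. An echo delayed by τ indicates range r = cτ/2, where c is sound speed in air. If the bat approaches at speed u and the sphere retreats at speed v, then dr/dt = v − u.

When the reel starts, it tightens the thread and rotates the attachment point toward itself. The accelerometer responds at time tₐ. Yet v remains near zero, and a rotated sphere reflects much as before, so the echoes carry almost no news.

Once the sphere travels and v passes u, dr/dt turns positive. Plotting each call's echo envelope as a column therefore reveals a V. Call its apex time t₀. For a response at tᵣ, calculate

latency = tᵣ − t₀.

Starting from the sensor instead gives

tᵣ − tₐ = latency + (t₀ − tₐ).

Slack can make the extra term about 100 ms, doubling a latency of that size, and the motor trigger is earlier still. Measure the term for this reel, and use acceleration to grade pull strength.

Because v needs time to reach u, the apex follows the first translation. If the V is rounded, also report latency from the trace's first change of slope.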